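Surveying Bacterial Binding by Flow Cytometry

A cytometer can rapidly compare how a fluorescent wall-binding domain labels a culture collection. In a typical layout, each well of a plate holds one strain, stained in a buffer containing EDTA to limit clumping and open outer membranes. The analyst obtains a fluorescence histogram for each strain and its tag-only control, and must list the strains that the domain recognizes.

This layout cannot establish a negative, because EDTA disturbs lipopolysaccharide and S-layers, where the ligand may reside. Give every strain, including expected non-binders of either Gram type, a second well that is washed, stained and run without EDTA. Check the sheath fluid too. Gate on single cells, confirm their integrity by microscopy, and compare each well with its matching tag-only control.

Untreated wells define native binding, so a strain that shifts only there belongs on the list. Report no detectable binding when neither well shifts. A dark treated well alone leaves the strain unresolved.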